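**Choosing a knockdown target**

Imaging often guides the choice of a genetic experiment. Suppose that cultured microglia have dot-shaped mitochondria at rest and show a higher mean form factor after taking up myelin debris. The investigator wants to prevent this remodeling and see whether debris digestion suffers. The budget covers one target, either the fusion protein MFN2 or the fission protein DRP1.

Choose the target only after sizing the organelles. A dot already has nearly the lowest possible form factor, so pinching off a bud raises its score just as elongation does. Assuming fusion could spend the budget on the wrong process.

Prepare resting and myelin-fed cultures for electron microscopy at the imaging time point, and compare the distributions of each profile's greatest span. A shift toward smaller profiles suggests fragmentation and favors testing DRP1. A shift toward longer profiles, with continuous tubules in the fluorescence images, favors testing MFN2.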